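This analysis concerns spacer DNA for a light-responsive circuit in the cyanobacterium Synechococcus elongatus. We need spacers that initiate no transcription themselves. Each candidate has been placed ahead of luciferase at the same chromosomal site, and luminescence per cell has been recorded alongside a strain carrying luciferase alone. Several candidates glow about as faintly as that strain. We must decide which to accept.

Accepting these spacers as silent could admit weak promoters, because an insert may lower background by as much as its promoter adds. Additional replicates would not expose this.

Each spacer will therefore get its own baseline, an otherwise identical copy with all reporter-facing −10 elements point-mutated (adenine −11 to thymine for sigma-70-type promoters). We will assay each pair together and subtract mutant from intact luminescence. A reproducibly positive difference disqualifies the spacer. No difference means no activity detected from those elements under these conditions. Candidates lacking this comparison remain unresolved.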